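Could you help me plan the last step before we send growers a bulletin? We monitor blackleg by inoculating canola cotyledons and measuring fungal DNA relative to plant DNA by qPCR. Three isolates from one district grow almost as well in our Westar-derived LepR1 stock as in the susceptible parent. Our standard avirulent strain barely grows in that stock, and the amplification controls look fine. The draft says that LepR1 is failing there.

Fungal DNA accumulates both when a plant fails to recognize an isolate and when it recognizes it but responds weakly. Your stock's background can cause the latter, unevenly across isolates, so one suppressed standard settles nothing.

Hold the bulletin and record all three as unresolved. Repeat the assay on Topas-LepR1, where resistance is strong, and on Topas, adding several avirulent strains and a virulent one. Rate lesions too, since qPCR cutoffs need their own calibration. With Topas fully diseased, clear suppression by LepR1 means avirulence, and comparable disease on both hosts supports virulence.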